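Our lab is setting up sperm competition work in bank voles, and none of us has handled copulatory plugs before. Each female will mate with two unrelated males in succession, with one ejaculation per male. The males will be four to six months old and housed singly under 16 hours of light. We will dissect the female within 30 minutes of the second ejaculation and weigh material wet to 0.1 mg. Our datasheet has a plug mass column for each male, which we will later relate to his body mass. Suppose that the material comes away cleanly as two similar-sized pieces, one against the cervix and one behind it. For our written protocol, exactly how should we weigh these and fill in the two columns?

The tempting rule assigns the cervical piece to the first male and the outer piece to the second. It holds only if each male leaves one piece and the first plug stays in place.

However, mating removes material as well as depositing it. Rodent intromissions before ejaculation can dislodge an earlier plug, and females can also lose or remove plugs. Two ejaculations therefore need not leave two plugs. Both pieces could be the second male's, if his deposit sets in two portions or separates during dissection.

Prompt dissection makes substantial breakdown of the second plug unlikely, but does nothing to prevent displacement during mating. Clean separation shows a physical boundary without establishing two donors, and similar size is equally uninformative. Even genotyping could mislead, because a plug consists mainly of gland secretions and may trap a rival's sperm. Assignment by position thus risks relating part of one male's plug to the other male's body mass.

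The protocol should read: “Remove each piece, blot it briefly in a standard way, and weigh it immediately in its own tared, closed tube to 0.1 mg. Record the values in new columns for cervical piece, outer piece and total recovered mass. Enter NA, origin unverified, in both male columns. Do not assign pieces by position, halve the total or enter zero for the first male.”

One precaution should precede the main experiment: dissect a few females after a single ejaculation, at the same interval. Finding two similar pieces would show that one male can account for both, although finding one would not prove ownership after double matings. Such single matings also provide plug masses that can safely be related to body mass.

The likeliest reading is that most or all of the material belongs to the second male. Confidence in that is moderate, but confidence that position alone cannot fill the columns is high.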